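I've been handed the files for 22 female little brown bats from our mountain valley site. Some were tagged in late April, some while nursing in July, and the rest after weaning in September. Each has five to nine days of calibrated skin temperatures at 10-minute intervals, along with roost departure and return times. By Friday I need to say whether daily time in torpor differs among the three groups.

Everything hangs on what I call normal for each female. I'm tempted by her reading just before emergence, but an April bat may leave without her tag ever registering warmth. If it reads 26°C and I subtract three degrees, a torpid afternoon at 24°C passes as normal. Her mode could be worse after several cold days. I'd lose the most torpor in April and September, distorting the very comparison I've been asked for.

I need her warm readings, whenever they happened. I'll pool all her valid data, take the 80th percentile, and subtract 3°C. A percentile of 34°C would give me a cutoff of 31°C.

That only works if she was warm for more than about a fifth of the record. So I'll draw both lines on all 22 traces and compare cutoffs across groups. A cutoff down in the twenties, or a long cold stretch labeled normal, tells me it has failed. I'll keep that bat and call her durations lower bounds. If she has no warm readings, no percentile will help.

Then I can count. A bout needs at least two consecutive readings under the cutoff. Her day runs from final return to next emergence, or midnight to midnight if she stays in. I'll drop days missing over 60 minutes, total the bout minutes for the others, and note each daily minimum.

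Would I trust a group difference? First I'll rerun with a higher percentile, with other margins, and without the doubtful bats. I'll also see whether the minima agree, since they need no cutoff. These precautions seem sensible, though they're untested.

Friday's summary should say that the rule isn't physiologically validated and that skin can be up to 6°C from core. For a firmer threshold, I'd need simultaneous core temperatures or metabolic rates.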